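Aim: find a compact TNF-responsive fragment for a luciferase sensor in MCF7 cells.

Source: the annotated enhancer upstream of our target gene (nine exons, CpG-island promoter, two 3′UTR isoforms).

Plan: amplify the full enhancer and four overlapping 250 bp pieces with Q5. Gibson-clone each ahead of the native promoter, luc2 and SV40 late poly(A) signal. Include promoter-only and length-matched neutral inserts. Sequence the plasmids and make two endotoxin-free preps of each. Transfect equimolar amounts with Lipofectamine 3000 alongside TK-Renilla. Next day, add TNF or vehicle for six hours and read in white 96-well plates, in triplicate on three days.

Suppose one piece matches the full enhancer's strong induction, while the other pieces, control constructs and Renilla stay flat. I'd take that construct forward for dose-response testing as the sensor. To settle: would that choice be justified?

What matters for a sensor is whether the construct reliably turns TNF exposure into light, so I weigh the possible artefacts against that purpose. The native promoter or vector backbone could respond to TNF independently of the fragment. However, the promoter-only and neutral-insert constructs share those sequences and stay flat. They also share luc2 and the poly(A) signal, making a general effect on reporter stability unlikely.

Normalisation could mislead if TNF suppressed TK-Renilla or killed cells, and some MCF7 stocks are sensitive to TNF. But Renilla stays flat over these six hours, and a falling denominator would raise the ratios for the controls too. Endotoxin or a poor plasmid batch is also an unconvincing explanation, given two endotoxin-free preparations, verified sequences and vehicle comparisons. Transfection itself might activate inflammatory signalling, but it evidently leaves room for strong induction.

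I then wonder whether trimming the enhancer changed its spacing or created a binding site at a cloning junction. The neutral insert and other pieces argue against spacing alone, and matching the full enhancer makes a retained response element the simpler explanation. Even a junction contribution would remain in the very construct being taken forward. The overlapping neighbours need not respond, since they may lack part of the necessary cluster of sites.

A transient plasmid does not reproduce native chromatin, so this result would not establish that the fragment controls the endogenous gene. The sensor does not depend on that claim. Similarly, the gene's exons and alternative 3′UTRs have no bearing on a luc2 transcript ending at an SV40 signal. Other NF-κB activators might trigger the reporter, but the aim is TNF responsiveness, with no claim of exclusivity.

I would take this construct into dose-response testing as planned, where its sensitivity and working range will be established. I am confident that the choice is justified and that the risk of an artefactual response is low.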